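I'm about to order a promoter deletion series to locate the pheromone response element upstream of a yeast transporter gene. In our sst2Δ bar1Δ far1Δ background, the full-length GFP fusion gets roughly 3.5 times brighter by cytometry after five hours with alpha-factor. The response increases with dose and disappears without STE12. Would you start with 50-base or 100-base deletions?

Your 3.5-fold rise is about what pheromone can give any promoter's reporter in such a sensitized strain, even with FAR1 deleted. This general boost also tracks dose and depends on Ste12, so there may be no element to find.

Before ordering, run matched PGK1 and TDH3 promoter fusions beside yours. Subtract autofluorescence from identically treated reporter-free cells, divide by linear side scatter, and calculate treated over untreated. Check that the controls fall near one. Design deletions only if your promoter stays clearly above them and its mRNA confirms induction.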